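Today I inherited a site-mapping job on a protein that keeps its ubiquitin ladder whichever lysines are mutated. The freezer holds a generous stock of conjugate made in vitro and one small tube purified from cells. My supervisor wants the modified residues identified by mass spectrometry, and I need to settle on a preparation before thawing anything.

A lysine-only search could miss the answer, so I'll allow diglycine on cysteine, serine and threonine too. Abundant thioesters and oxyesters can remain identifiable after boiling and in-gel trypsin, so I'll start with the large stock, omitting thiol reductants and iodoacetamide. Evidence is slim, so a charged E2 and its active-site serine mutant will test survival in my hands.

The small tube can't afford losses from heat or prolonged alkalinity. It gets SDS at room temperature. If nothing appears, I'll evaluate a short pH 5 digest before dismissing lability.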